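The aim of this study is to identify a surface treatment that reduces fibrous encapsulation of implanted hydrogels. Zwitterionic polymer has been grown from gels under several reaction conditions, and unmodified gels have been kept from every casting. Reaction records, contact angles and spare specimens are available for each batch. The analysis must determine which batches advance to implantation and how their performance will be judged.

Contact angles reflect both chemistry and texture, so a rough, overgrown brush can wet perfectly yet aggravate fibrosis. We will therefore not rank batches by wetting.

Batches will advance if grafting is chemically confirmed and matched profilometry shows no roughening relative to unmodified gels. We will favour chains near ten units, estimated as conversion × [monomer]/[free initiator], and accept unchanged angles. Roughened batches will be remade with more sacrificial initiator.

Because roughness remains an unproven cause, performance will be judged by capsule frequency, thickness and collagen per area against unmodified controls.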